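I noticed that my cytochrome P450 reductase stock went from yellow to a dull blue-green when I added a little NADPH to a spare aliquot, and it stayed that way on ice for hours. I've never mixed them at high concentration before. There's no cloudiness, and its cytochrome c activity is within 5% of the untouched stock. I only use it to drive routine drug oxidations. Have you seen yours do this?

I don't have a stock of my own, but that is well-known behaviour for healthy P450 reductase. The blue-green colour is its air-stable semiquinone. NADPH passes electrons through FAD to FMN, and once oxygen has taken the excess, one electron remains on the FMN as a blue neutral radical. Together with the yellow oxidized FAD, that looks dull blue-green.

The radical reacts very slowly with oxygen, so lasting for hours on ice is expected. It forms in your routine incubations too, where the enzyme is too dilute for you to see it. With a clear solution and cytochrome c activity within 5%, there is nothing to fix.

If you're curious, a scan should show a broad band around 585 nm with a shoulder near 630 nm. The yellow will return gradually in air, possibly over days.

Carry on using the main stock as usual, kept in small aliquots at -80 °C. The spare aliquot is also fine for routine oxidations if you keep it cold and dark and use it soon. Just use untouched stock for your no-NADPH controls, so that they contain no carried-over reducing equivalents.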